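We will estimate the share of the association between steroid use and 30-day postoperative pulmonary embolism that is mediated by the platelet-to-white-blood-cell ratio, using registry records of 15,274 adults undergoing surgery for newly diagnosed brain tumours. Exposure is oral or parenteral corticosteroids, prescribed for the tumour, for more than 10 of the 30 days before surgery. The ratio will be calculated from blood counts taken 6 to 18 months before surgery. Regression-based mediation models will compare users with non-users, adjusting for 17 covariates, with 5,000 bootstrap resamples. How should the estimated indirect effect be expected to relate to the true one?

I first want to put the measurements in order. The proposed pathway runs from steroids to an altered platelet-to-white-cell ratio to embolism. Steroids plausibly lower that ratio, since they raise neutrophil counts within hours to days. But exposure is defined in the month before surgery, and the counts come from 6 to 18 months before it. These tumours are newly diagnosed and the steroids were prescribed for them, so almost all of the blood samples will predate treatment. The drug cannot have changed them.

Could the old ratio stand in for the later one? People's counts do track over time, so it might predict embolism a little. However, it captures their baseline and contains none of the steroid-induced change, which is the part that mediates. The steroid-to-ratio coefficient should be near zero, and so should its product with the ratio-to-embolism coefficient.

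I might still see a small nonzero result if earlier illness influenced both blood counts and later prescribing. That would be confounding, of either sign, and 5,000 bootstrap resamples would only describe its precision.

I therefore expect an estimated indirect effect, and share mediated, close to zero whatever the true value is. Any real mediation would be missed and absorbed into the direct effect, so a null result would not be evidence against it. I would use counts taken after steroids began and shortly before surgery, keeping the old ratio as a baseline covariate. Without those later counts, this registry cannot estimate the mediation.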